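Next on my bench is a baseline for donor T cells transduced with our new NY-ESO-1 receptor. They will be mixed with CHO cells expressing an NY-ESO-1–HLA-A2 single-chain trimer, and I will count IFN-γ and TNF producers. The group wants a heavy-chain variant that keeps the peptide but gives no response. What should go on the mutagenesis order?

I'll order V152E, numbered from the mature heavy chain's start. Habit says K66A, but that mutant remains an agonist for a hepatitis B-specific line. V152E shuts off that line and one unrelated receptor, though this doesn't establish what ours will do.

So the change goes into the NY-ESO-1 trimer itself, and our transduced cells get tested against it, wild type and untransfected CHO. I must match surface HLA-A2 between the trimers, because a dim mutant could look silent. If wild type stimulates and V152E stays at the untransfected level, I have my baseline.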